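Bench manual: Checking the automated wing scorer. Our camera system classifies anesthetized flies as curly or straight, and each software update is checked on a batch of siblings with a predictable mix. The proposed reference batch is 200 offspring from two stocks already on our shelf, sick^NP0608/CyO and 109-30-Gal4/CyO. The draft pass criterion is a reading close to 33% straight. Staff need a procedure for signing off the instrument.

1. Check the parents for allelism, because 33% assumes that their chromosomes complement. These do not: 109-30-Gal4 is an insertion in *sickie* and behaves as a mutant over the lethal sick^NP0608.
2. Reject this reference cross. An accurate scorer would read about 0% straight and be wrongly failed.
3. Mate either stock to wild-type flies instead. Every offspring then inherits a working *sick* copy, and about half have straight wings.
4. Sign off against hand scoring, since survival can shift any predicted ratio. Inspect any straight calls from the original cross too, as rare escapers are possible.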